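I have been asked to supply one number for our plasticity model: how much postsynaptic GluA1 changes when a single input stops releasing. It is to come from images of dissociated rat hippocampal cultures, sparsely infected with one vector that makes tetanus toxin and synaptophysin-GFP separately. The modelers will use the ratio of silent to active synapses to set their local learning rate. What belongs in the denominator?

My reflex is to use nearby GFP-negative synapses, but in these cultures many terminals missing intact VAMP2, the toxin's target, show no GFP. No cutoff guarantees an active neighbor, and any silent ones would pull my ratio toward one, understating the learning rate.

Sister cultures given reporter-only virus provide a toxin-free denominator, though this precaution hasn't been tested against neighbors. I'll match infection and imaging ages, measure spines clearly contacted by green terminals in both groups, and give the modelers the toxin-culture mean divided by the reporter-only mean.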